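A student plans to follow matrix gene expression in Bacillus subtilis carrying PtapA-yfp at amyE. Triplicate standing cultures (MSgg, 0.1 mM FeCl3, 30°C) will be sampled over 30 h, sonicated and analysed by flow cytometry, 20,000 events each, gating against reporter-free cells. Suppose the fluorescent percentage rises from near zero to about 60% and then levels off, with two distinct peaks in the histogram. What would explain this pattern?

Consider what a cell experiences after inoculation. At first nutrients are plentiful, little Spo0A is phosphorylated, and SinR keeps the tapA promoter off. As the culture becomes crowded and oxygen and nutrients decline, Spo0A~P rises and induces SinI, which inhibits SinR. Feedback through SlrR then holds the cell in a matrix-producing state. Cells cross this threshold at different times, and some never do, so you get distinct on and off populations.

You might worry that the fluorescent percentage doesn't track the amount of biofilm. It needn't, since the pellicle can keep thickening with a constant share of producers. That would matter if you read the plateau as the end of biofilm growth, but your question concerns gene expression, which is what the reporter addresses.

Could the dark cells be producers that fail to fluoresce? YFP needs oxygen to mature, and a submerged cell may be short of it. However, the pellicle sits at the air surface, sampling exposes cells to air, and graded oxygen limitation would tend to broaden the signal instead of producing two clean peaks. Nor will a few minutes of sonication and waiting switch a cell between peaks, because making and maturing YFP takes longer and the protein is stable. That stability does mean a bright cell may recently have stopped transcribing.

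The likeliest explanation is therefore the normal bistable differentiation of B. subtilis. Matrix expression switches on as the pellicle develops, in about 60% of the cells counted, while the rest remain motile or otherwise non-producing, with some entering sporulation later. The plateau reflects a roughly steady proportion of cells that are expressing, or have recently expressed, the tapA operon.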